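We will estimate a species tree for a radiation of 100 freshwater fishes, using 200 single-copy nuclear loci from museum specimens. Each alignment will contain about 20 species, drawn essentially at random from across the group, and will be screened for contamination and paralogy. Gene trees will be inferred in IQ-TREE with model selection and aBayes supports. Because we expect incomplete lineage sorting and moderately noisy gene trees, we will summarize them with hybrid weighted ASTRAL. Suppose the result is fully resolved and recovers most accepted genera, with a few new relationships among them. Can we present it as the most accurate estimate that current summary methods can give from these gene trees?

Hybrid weighted ASTRAL suits incomplete lineage sorting and noisy gene trees, and aBayes supports are reasonable weights. Screening addresses contamination and paralogy, and random missingness shouldn't systematically favor a wrong tree. But I am being asked whether it beats other methods on a finite dataset in which every gene lacks 80% of the species, so I need to see how thin the coverage is.

Each species appears in about 40 loci, and each pair in about eight. A particular quartet occurs in a locus with probability near 0.0012, giving about 0.25 appearances across all 200. Roughly 78% of quartets are therefore never observed, and most of the rest appear once. Many quartets bear on each deep branch, so the tree is not hopeless, but those from one locus are correlated, and some short branches will rest on few informative genes.

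Weighting discounts unreliable quartets without compensating for absent ones. Statistical consistency doesn't help me either, since it describes what happens as loci accumulate and cannot rank methods at 200. Nor would the supposed result reassure me: ASTRAL ordinarily returns a resolved tree even on weak evidence, and accepted genera are probably the easy branches. The new relationships among them are where I would expect methods to disagree.

There are also real competitors. Asteroid was designed for heavy missing data, and I recall that weighted TREE-QMC, which also uses supports and branch lengths, can outperform weighted ASTRAL when gene trees are very incomplete. That ranking is from memory and may not hold for these fishes, but the claim lacks support even without it.

I would not present this as the most accurate available estimate, because there is a substantial risk that another summary method does better here. I would run weighted TREE-QMC and Asteroid on the same gene trees and report all three estimates, treating any new relationship that changes among them as unresolved.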